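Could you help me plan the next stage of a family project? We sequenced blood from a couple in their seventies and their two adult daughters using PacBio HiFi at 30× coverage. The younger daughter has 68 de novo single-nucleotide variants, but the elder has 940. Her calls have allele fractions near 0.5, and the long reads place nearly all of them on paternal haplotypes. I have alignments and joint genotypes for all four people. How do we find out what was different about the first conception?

Start by plotting the 940 calls along the chromosomes. The father's blood may be dominated by a clone that has deleted a segment he passed to his elder daughter. Her inherited variants there would look new, while a sister who received his other copy would look normal. Long reads cannot recover alleles missing from the sample, and inherited variants also give paternal phasing and fractions near 0.5.

If the calls pile up in one region, calculate each parent's ratio of heterozygous to homozygous genotypes there and compare it with other samples. Look for lost heterozygosity in the father, with occasional reads carrying his daughter's alleles, including at rejected calls. Reduced depth supports a deletion, but normal depth leaves copy-neutral loss possible. If it is unclear, genotype another of his tissues, where the sites should be heterozygous.

Then mask the region and recount. A remainder that fits the parents' ages at conception leaves no evidence that this conception was unusual. Pursue signatures, drug exposure and repair genes only if a genome-wide excess survives.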